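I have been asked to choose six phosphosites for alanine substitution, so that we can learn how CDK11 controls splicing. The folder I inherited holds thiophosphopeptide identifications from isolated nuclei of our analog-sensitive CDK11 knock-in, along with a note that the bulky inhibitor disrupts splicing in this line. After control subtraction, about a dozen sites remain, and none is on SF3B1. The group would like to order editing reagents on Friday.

Normally I would take the six strongest sites, but that assumes the labeling reached the substrates that matter. The splicing defect only tells me that the kinase can be inhibited. SF3B1 is a known target, so its absence from such a short list makes me suspect weak labeling. We could spend months mutating whatever was easiest to detect.

The order should wait while I rebuild the list. I will express tagged analog-sensitive CDK11 in the knock-in, confirm the increase by immunoblot, and check that cyclin L comes down with it, since unpartnered kinase will do little. I cannot tell whether enzyme is scarce or the sites are already phosphorylated, and the evidence for adding kinase is narrow. I will therefore compare both lines on a thiophosphate ester blot first.

If specific labeling rises, I will map two replicates and keep their shared sites, removing anything seen in wild-type nuclei with analog or overexpressing nuclei with ordinary ATP. Then I will look for SF3B1 again. Because excess kinase can hit unnatural targets, my six should also decline upon inhibition at endogenous levels and be phosphorylated by purified enzyme.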